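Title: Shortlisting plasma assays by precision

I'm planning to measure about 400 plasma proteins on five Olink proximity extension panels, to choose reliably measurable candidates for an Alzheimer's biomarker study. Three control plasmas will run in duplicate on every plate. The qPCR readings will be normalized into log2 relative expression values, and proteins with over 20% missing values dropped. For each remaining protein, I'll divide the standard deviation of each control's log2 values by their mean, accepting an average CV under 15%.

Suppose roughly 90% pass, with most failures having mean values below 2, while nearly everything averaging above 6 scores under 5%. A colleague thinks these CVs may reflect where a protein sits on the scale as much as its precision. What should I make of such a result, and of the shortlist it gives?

I'll start with what the denominator means. A CV needs a scale with a true zero, but zero on this log2 scale is set by normalization. Adding a constant to every value would leave precision untouched while changing every CV. The standard deviation of the log values already measures proportional error, so dividing by the mean introduces an arbitrary factor.

Is that factor large enough to matter? A standard deviation of 0.2 log2 units corresponds to a linear CV of about 14%. The proposed calculation scores that same precision as 20% at a mean of 1, 10% at 2 and 2.5% at 8. That alone reproduces the supposed pattern. At a mean of 6, the 15% cutoff admits a standard deviation of 0.9, a true CV of roughly 70%. Even a score of 5% corresponds to about 21% at a mean of 6 and 36% at a mean of 10. Near zero the score explodes, and a negative mean would pass automatically.

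I also expect some low signals to be truly noisier, because background matters more near the detection limit. Some failures may therefore be deserved. But the denominator varies eightfold between means of 1 and 8, enough to swamp, say, a doubling of real noise. Each assay has its own background, so a value below 2 doesn't itself establish poor detection.

I think the colleague is right: neither the 90% pass rate nor the shortlist can be trusted as a measure of precision. I would convert each value to 2 raised to that value and recalculate CVs for each control, separating within-plate from between-plate variation. Equivalently, I could require a log2 standard deviation below about 0.215 for a 15% CV. I would then check detection limits separately and rebuild the list from the same data, expecting some high-valued assays to drop out and some low-valued ones to return.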